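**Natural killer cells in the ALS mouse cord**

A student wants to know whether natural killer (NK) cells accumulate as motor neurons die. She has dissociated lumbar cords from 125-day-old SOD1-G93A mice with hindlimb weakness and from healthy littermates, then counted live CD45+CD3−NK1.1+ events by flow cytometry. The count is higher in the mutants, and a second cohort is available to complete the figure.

This count does not establish an increase in NK cells, or in any innate lymphoid cell. In symptomatic cord, microglia and CD45-high F4/80+ myeloid cells can themselves be NK1.1-positive. Microglia upregulate Klrb1c, which encodes NK1.1, so expression appears real and Fc blocking cannot settle lineage. These cells could explain the whole rise.

In the second cohort, assign lineage first:

1. Add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
3. Remove F4/80+ cells from the candidates. Do not exclude on CD11b, which mature NK cells express.
4. Count the remaining CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to distinguish type 1 innate lymphoid cells.
5. Multiply each compartment's total by its NK1.1+ fraction, measured against its own background, and compare genotypes to locate the rise.

The evidence for myeloid NK1.1 is limited, and some laboratories do report NK infiltration. Check your own animals by measuring Klrb1c in sorted myeloid cells and staining sections for NKp46, with spleen as a positive control.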